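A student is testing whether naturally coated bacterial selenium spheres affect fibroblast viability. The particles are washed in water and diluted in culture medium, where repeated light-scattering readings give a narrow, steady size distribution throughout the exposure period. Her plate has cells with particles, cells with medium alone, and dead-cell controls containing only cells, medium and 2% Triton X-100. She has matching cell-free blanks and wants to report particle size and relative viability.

**1. When would a detergent cast doubt on the reported size?**

It would do so if the particles were treated with it after sizing. Triton can aggregate these spheres more than boiling 10% SDS despite removing less of their lipid-rich cap, and SDS does not dependably preserve diameter either. Reports vary between laboratories, so anyone using either treatment should check composition and aggregation separately against untreated particles.

**2. Does that concern apply to this plate?**

It does not. Triton is present only in the dead-cell controls, which contain no particles. The spheres meet no detergent, and they were sized in the exposure medium. She has no detergent effect to investigate and needs no extra cap assays.

**3. How should she report the results?**

She should give the measured hydrodynamic diameter and polydispersity, naming the medium. After subtracting the matching blank from each signal, she calculates percent viability as 100 × particle-treated signal/medium-only signal. The Triton wells confirm that the assay detects dead cells, and independent repeats supply the uncertainty.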